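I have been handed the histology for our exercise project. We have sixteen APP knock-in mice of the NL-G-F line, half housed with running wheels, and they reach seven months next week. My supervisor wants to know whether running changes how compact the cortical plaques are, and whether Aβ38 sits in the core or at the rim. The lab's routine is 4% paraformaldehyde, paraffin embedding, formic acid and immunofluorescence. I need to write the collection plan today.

Both questions depend on plaque edges surviving preparation, so the fixative is my biggest decision. In this line, paraformaldehyde (PFA) followed by formic acid can make plaques look diffuse and smear Aβ38 around an Aβ42 core. I could mistake that haze for a real rim. Human plaques tolerate similar treatment, but rapidly formed mouse plaques may be too weakly fixed. Bouin's fluid gives solid plaques, so I will use it for both groups.

1. I will mix saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Picric acid is explosive when dry, so the stock must stay wet.
2. I will perfuse with PBS and immediately immerse each brain for one day, starting with twenty tissue volumes at room temperature. Any tissue for RNA must be set aside first, because acidic fixatives compromise it.
3. In a few mice from each group, I will fix one hemisphere in PFA as a paired control.
4. I will process through 70%, 80% and 90% ethanol, three changes of absolute ethanol and three of xylene, for one hour each, then embed and cut at about 6 µm.
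5. I will treat dewaxed sections with 98% formic acid for four minutes. Citrate autoclaving would barely reveal Aβ42 in this line.
6. I will stain with an N-terminal Aβ antibody and double-label Aβ38 and Aβ42. Aβ42 changes little with fixative, so alone it could hide the problem.
7. I will compare edges and Aβ38 signal between paired hemispheres at identical imaging settings, and check dense cores with thioflavin S on adjacent sections without formic acid.

The evidence for this effect is qualitative and its mechanism is unproven, so my paired hemispheres are how I will see whether it matters here. I will not interpret any feature that changes with fixative as biology.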